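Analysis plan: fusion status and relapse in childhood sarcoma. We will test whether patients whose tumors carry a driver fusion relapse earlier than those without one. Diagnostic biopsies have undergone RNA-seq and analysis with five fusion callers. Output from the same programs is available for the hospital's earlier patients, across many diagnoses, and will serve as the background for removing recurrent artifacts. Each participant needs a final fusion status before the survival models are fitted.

Filter on caller agreement first, in both participants and background patients, and only then on frequency. Keep caller identities for every gene pair. Count a background patient only when at least k callers support the pair in one sample, tuning k on confirmed positives. Divide by patients analyzed and remove pairs above 10%, provided this comfortably exceeds the commonest driver's background prevalence. Pooled counts would let one noisy program make a driver look common, putting its carriers in the fusion-negative group. This counting rule has limited validation, so verify that confirmed fusions survive before modeling.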